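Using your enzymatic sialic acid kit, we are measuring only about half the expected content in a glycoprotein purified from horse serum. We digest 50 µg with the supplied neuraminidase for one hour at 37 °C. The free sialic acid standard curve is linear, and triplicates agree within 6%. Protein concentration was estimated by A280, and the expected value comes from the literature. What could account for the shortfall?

The likeliest cause is 4-O-acetylated sialic acid, which is abundant in horse serum glycoproteins and resists the common bacterial neuraminidases. Your free standard checks only the detection step, so it would look fine despite incomplete release.

Remove the acetyl groups first by incubating the protein in 0.1 M NaOH for 30 minutes at 37 °C. Neutralize with HCl, bring it to the digestion buffer's pH and digest as usual. Put the standards and a no-neuraminidase sample blank through the same treatment to account for salt and background.

Alongside this, digest untreated protein for one hour and overnight, with bovine fetuin as a release control. A rise specific to alkali treatment points to O-acetylation. A similar rise overnight suggests slow release, so extend the digest or add enzyme. Low fetuin recovery suggests a problem with the neuraminidase or buffer.

If neither treatment helps, check the protein concentration using its own extinction coefficient, and its purity by SDS-PAGE, since contaminating albumin adds A280 without sialic acid. Also check whether the published value came from acid hydrolysis. For an independent total, hydrolyze saponified protein in 0.1 M TFA at 80 °C for an hour and measure by DMB-HPLC or HPAEC-PAD.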